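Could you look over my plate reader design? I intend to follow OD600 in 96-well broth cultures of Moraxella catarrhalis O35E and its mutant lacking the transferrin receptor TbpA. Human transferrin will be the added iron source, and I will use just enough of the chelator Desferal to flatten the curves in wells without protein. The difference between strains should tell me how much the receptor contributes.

Flat control curves cannot show that growth on transferrin needs the receptor. On brain heart infusion agar, 20 µg/ml Desferal stops background growth of O35E, yet its TbpA mutant grows like wild type on transferrin. If broth behaves similarly, you would underestimate the receptor's contribution.

The range that works on agar, 30–50 µg/ml, is not established for wells. Run both strains across a Desferal series, with and without transferrin. Increase the chelator if the mutant or protein-free controls grow, and reduce it if wild type fails. Collect your curves where only wild type with transferrin thrives.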